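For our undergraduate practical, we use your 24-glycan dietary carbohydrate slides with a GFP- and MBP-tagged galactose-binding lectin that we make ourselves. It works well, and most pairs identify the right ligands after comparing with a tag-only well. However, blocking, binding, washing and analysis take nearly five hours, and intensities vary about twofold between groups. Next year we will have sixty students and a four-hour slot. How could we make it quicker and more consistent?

I would take blocking out of the class and give everyone the same ready-diluted lectin. Since most pairs already find the right ligands, the twofold spread probably comes from pipetting, timing and washing, and is quite respectable for a teaching lab.

Make one lectin batch for all thirty pairs, with 30% spare, and freeze single-use aliquots. Titrate it beforehand at roughly 5, 20 and 50 µg/mL with a 30 to 45 minute incubation, and choose the lowest concentration that gives clear, unsaturated spots. On the morning, block the slides and keep them in buffer. Spin the thawed lectin for ten minutes at top speed to remove aggregates, then dispense one master mix, plus the tag-only control at the same molarity.

Allow 25 minutes for briefing and loading, 45 for binding, 20 for washing and drying, 45 for scanning and 45 for analysis, which leaves an hour spare. If you currently detect with an antibody, try reading GFP directly at 488 nm, checking that the signal survives drying. If it is too faint, premix the lectin with fluorescent anti-MBP to keep a single incubation.

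Standardise on three timed, three-minute washes of fixed volume, and have students refill wells immediately, since drying causes patchy background. A demonstrator should do the final rinse, spin and scan at fixed settings. Scanning is the likeliest bottleneck, so stagger the starts and teach the analysis during binding, using a prepared grid and spreadsheet.

Have students subtract local background and the tag-only signal, then express each glycan as a percentage of one strong galactose-containing ligand. Try this on this year's data first. If the spread collapses, it was mainly overall brightness, and if it persists, inspect the images for bubbles, drying or misplaced grids.

Rehearse once with someone unfamiliar with the protocol, checking that weaker ligands survive the shorter incubation. Keep those scans for any pair whose well fails, and set the analysis as homework if time runs short.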